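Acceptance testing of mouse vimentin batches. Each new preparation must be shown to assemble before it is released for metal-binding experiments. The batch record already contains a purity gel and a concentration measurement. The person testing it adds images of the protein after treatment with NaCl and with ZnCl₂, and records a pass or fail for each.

1. Dilute to 10 µM in 5 mM PIPES, pH 7.0, with 0.1 mM DTT. Low salt keeps filaments from forming early.
2. Start the zinc reaction on the slide itself, using 5 µL of protein and 5 µL of 5 mM ZnCl₂. Never transfer or wash it. This matters most, because zinc bundles barely appear on negative-stain grids, even after fixation, and a good batch could be rejected.
3. Leave it under a coverslip for 15 minutes at room temperature, preventing evaporation so that concentrations hold steady.
4. Inspect by differential interference contrast, starting at low magnification, because bundles are long and thick.
5. Compare with protein-free and zinc-free slides, and confirm by confocal imaging with FITC-labelled protein mixed 1:4 with unlabelled. Contrast alone cannot identify vimentin.
6. Judge the 150 mM NaCl reaction by electron microscopy, since individual filaments are below optical resolution.
7. Titrate zinc and check for pelleted protein (100,000 × g, 30 minutes) before failing a batch. The evidence comes mainly from hamster vimentin, and mouse protein may differ.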